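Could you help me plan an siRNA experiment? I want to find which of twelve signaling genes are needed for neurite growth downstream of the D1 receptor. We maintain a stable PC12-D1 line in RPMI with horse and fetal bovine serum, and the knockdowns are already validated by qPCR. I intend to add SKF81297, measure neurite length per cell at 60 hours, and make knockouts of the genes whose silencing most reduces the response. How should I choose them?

Normally you would compare agonist-minus-vehicle responses in ordinary medium, but your vehicle cells are probably already signaling. Stable PC12-D1 lines form neurites spontaneously, apparently from dopamine they secrete. That leaves little added response for a knockdown to reduce, and some neurites will predate silencing.

Restart from an early vial and maintain 10 µM haloperidol through expansion, transfection and plating to keep D1 blocked. A day after plating, wash it away completely. Switch to 10 µM reserpine to drain dopamine stores, and retain it for the full 60 hours, or the background will come back.

Give every siRNA both vehicle and 10 µM SKF81297 wells, all under reserpine. Divide its agonist-minus-vehicle difference by the same difference for nontargeting siRNA. Pursue genes with reproducibly low ratios and healthy cells.

These conditions derive from a single line, so pilot the washing and any reserpine pretreatment. Agonist should restore growth, which 10 µM U0126 should inhibit and 30 µM H89 should spare. If 10 µM SCH-23390 lowers spontaneous growth but reserpine doesn't, investigate incomplete depletion or constitutive activity before screening.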